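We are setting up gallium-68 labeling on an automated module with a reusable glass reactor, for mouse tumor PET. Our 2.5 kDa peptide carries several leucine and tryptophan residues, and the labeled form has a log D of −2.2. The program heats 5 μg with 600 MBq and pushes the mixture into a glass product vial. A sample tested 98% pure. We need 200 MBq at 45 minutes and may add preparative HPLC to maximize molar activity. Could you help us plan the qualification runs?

Make delivered activity the first thing you qualify. With so little of a peptide bearing hydrophobic residues, untreated glass can keep more than 80%. A low log D does not exclude this, generic surface binding estimates can understate it twofold or more, and your purity sample represents only what stayed dissolved. Your apparent 370 MBq at injection could therefore be under 75 MBq. That figure has little replication and may differ for gallium tracers, so proceed as follows.

1. Fit a silanized reactor and a silanized product vial.

2. Run the actual program with 5, 15 and 30 μg, and include a run with untreated glassware. Keep the volume and heating constant.

3. Draw the product into a syringe. Assay the syringe, emptied product vial, reactor and transfer line, correcting all readings to the start time. Recovery is syringe activity divided by starting activity. Expect some loss even with treated glass.

4. Set mass and activity as a pair. The amount in nmol is 1000 × μg / molecular weight, and MBq divided by nmol gives GBq/μmol. For you, 15 μg is 6 nmol, giving 100 GBq/μmol at the start.

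5. Postpone preparative HPLC until you have compared biodistribution at high, intermediate and low molar activities, recording the peptide injected into each mouse. Some unlabeled peptide probably fills binding sites outside the tumor, while an excess competes inside it. Either extreme can cost about half the uptake, though the optimum must be found for each tracer and model.

6. Select a mass that recovers reproducibly within your useful range, and confirm it at production activity. Usable activity is starting activity × recovery × purity × decay factor. With 600 MBq, 98% purity and a decay factor of 0.63, you need recovery of at least 54%, plus a working margin.

If the untreated glassware already gives high recovery, you can keep it.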